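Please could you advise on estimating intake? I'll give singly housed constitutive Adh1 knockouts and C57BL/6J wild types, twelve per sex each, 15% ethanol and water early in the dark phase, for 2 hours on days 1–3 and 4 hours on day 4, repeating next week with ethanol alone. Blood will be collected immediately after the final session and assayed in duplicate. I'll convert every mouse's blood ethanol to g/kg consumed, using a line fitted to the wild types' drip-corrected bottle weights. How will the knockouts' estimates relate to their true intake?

Your conversion depends on both genotypes leaving the same fraction of a drink in the blood, so it helps to follow the ethanol from the bottle. Some drips away, which you correct for. What is swallowed passes through the stomach and liver, where some is oxidised before reaching the circulation. The rest spreads through body water and is removed throughout the session, mainly by ADH1, with smaller contributions from catalase, CYP2E1, breath and urine. Your sample measures only what remains at four hours.

In wild types, that remainder is a small part of the total. As a rough illustration, a mouse drinking 5 g/kg and finishing at 100 mg/dl has only about 0.7 g/kg left in its body water. The fitted line therefore builds in the disposal of most of the dose. Knockouts lack the main enzyme responsible, so they lose less on first pass and clear the rest more slowly. Their other routes still work, but are unlikely to make up the difference.

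It takes little to bias the estimate. Clearing just 0.2 g/kg less per hour over four hours leaves an extra 0.8 g/kg, or roughly 110 mg/dl, which is as large as the whole wild-type reading in that example. Losing ADH1 could readily cause a deficit of this size. Drinking pattern adds to the problem, because an early bout that a wild type has largely cleared will still register in a knockout. Duplicate assays will simply measure that difference precisely.

The knockouts' estimates will therefore be systematically too high, plausibly by twofold or more, although the factor will vary with dose and timing. They could appear to drink as much as or more than wild types while actually drinking less. Since they are singly housed, weigh their bottles too, apply the same drip correction, and calculate g/kg directly using about 0.118 g ethanol per ml for 15% v/v. Report blood ethanol separately as exposure, and compare its relationship to measured intake by genotype and sex.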